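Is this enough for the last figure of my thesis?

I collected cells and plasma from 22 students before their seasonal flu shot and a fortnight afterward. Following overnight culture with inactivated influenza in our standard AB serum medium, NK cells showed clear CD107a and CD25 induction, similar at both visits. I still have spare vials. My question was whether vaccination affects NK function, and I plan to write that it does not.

That conclusion would mistake an insensitive assay for an absent effect. Both visits received the same anti-influenza IgG from the serum pool, which sustains those markers regardless of vaccination. Flat CD25 cannot exclude T cell help either: IgG and type I interferon drive it, while neutralizing IL-2 has no detectable effect.

Spend your spare vials on the two missing measurements.

First, stain for IFN-γ after 18 hours with and without antigen, using 10% untreated or protein G-depleted serum from one lot. Compare background-subtracted visits within each medium. Split students by cytomegalovirus serology, because carriers show little increase and can dilute the average. Depletion shows what IgG contributes, but may well leave your original markers flat between visits.

Second, give aliquots of each student's pre-shot cells antigen plus their own earlier or later plasma for six hours, and compare CD107a within each vaccine type. Later plasma can boost degranulation after intramuscular shots, though the opposite also happens.

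These patterns are not consistent across laboratories, so establish the plasma effect's direction yourself and check that IFN-γ withstands depletion.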